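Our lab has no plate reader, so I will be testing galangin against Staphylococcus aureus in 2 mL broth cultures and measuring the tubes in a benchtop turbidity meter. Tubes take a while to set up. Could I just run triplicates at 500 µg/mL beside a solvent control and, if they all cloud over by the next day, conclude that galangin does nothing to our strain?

No, because your one concentration could overshoot the doses that work. Galangin inhibits a reference S. aureus strain in broth, but cultures go cloudy again at twice to four times the minimum inhibitory concentration. Your tubes also measure growth as cloudiness in broth, so they need the same spread of doses as a plate. Not all labs get the same result, so check what your strain does.

Make a 10.24 mg/mL stock in DMSO and halve it serially six times in DMSO. Put 100 µL of each solution into triplicate tubes and bring to 2 mL with Mueller-Hinton broth at about 5 × 10^5 CFU/mL. You now have 8–512 µg/mL in 5% DMSO. Include growth and solvent controls, plus an uninoculated tube at each dose, because the meter also detects galangin particles.

After 20–24 h at 37 °C, measure every tube and subtract its uninoculated partner. Plate for counts if inhibition drops toward the top. Report the lowest dose preventing growth and any cloudy doses above it, reserving "MIC > 512 µg/mL" for growth across the whole rack.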